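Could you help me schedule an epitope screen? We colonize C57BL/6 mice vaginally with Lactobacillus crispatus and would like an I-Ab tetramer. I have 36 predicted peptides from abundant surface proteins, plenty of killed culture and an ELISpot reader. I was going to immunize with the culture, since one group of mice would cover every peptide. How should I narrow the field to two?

Save that culture for the recall wells and immunize with peptides. Your shortcut may spread the response so thinly that usable epitopes disappear. Expanding the cells first lets you see whether they recognize processed bacteria.

1. Prime four groups subcutaneously with nine peptides each, using 100 µg per peptide and 25 µg LPS in incomplete Freund's adjuvant. Add an adjuvant-only group.

2. Harvest draining nodes and spleens on day 12. Combine 500,000 CD4 cells with 300,000 irradiated naive splenocytes per well.

3. Stimulate separately with subpools of three (25 µg/mL), whole killed bacteria, medium, irrelevant peptide and ConA. Titrate around 10⁸ bacteria for the best separation from controls. Develop for IFN-γ at about 46 hours.

4. After subtracting medium counts, keep pools that outperform control mice on both peptide and bacteria. Immunize fresh mice with promising subpools, then resolve individual peptides.

5. Make two tetramers. Following vaginal colonization, enrich draining node binders and look for more CD44-high CD4 cells than in sham mice, with little CD8 staining.

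Expect losses at that last step. The screen has support from only one species and cannot show what colonization primes.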